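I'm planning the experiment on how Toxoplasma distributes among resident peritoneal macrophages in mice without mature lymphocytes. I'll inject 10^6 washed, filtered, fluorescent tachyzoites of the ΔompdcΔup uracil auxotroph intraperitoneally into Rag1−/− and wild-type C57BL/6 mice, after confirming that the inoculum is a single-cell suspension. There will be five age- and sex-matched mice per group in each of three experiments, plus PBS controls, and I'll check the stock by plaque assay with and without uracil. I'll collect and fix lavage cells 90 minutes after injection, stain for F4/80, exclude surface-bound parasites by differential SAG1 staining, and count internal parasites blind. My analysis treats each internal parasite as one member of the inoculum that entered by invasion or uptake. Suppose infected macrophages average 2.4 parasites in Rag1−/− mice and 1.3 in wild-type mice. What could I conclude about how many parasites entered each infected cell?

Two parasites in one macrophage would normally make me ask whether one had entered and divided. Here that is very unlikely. Over several days it would be a real concern, because an auxotroph might scavenge enough uracil to grow slowly in a mouse that cannot clear it. But you fix at 90 minutes, and even a well-fed tachyzoite needs six hours or more for a division cycle. An occasional parasite finishing a division begun in culture could hardly produce this difference. Your single-cell check deals with clumps, and the SAG1 stain deals with parasites stuck to the outside. A few swallowed parasites may already have been digested, which would make the counts slightly low.

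I would keep the analysis as it stands. If the difference holds across mice and experiments, you can conclude that about 2.4 injected parasites entered the average recovered, infected macrophage in Rag1−/− mice, against about 1.3 in wild-type mice. That need not mean the macrophages are more permissive. A cavity without lymphocytes offers fewer other cells to invade, so each macrophage may simply have met more parasites.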